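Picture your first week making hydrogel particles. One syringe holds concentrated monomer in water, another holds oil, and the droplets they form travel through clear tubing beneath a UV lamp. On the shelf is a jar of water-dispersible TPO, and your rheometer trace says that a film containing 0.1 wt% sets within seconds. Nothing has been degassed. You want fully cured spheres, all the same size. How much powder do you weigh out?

Use the least that gels reliably, and if you haven't screened for that, begin at 0.001 wt%. Yes, that is a hundredth of what went into your film. Hold the monomer near 25 wt%, and give the droplets about twenty minutes of light, or ten film gel times if that is longer. At 3.6 mL/h in total, twenty minutes means 1.2 mL of lit tubing.

Why so little? Read the jar. A typical powder is nineteen parts surfactant to one part TPO. Surfactant weakens the interfacial tension that lets drops grow and detach one at a time, so even 0.1 wt% can give you a jet that scatters into small, unequal droplets. Your film never had to pass through a nozzle.

Some of you will want extra powder to beat oxygen. On paper oxygen should win, yet concentrated monomer can cure at this loading given time. If you see debris or cloudiness, lengthen the exposure first. A weak lamp or heavy oxygen ingress may still demand more initiator.

The evidence here is narrow, so size about a hundred of your own particles and check conversion by FTIR.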